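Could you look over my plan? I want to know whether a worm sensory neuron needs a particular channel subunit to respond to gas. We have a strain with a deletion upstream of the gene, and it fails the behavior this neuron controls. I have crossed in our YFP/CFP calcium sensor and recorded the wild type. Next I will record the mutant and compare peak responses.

Add a true null carrying the same sensor, because a promoter deletion can spoil behavior while leaving some function in the cell. In AFD, the late CO2 rise is enhanced by the promoter allele tax-2(p694) but absent in the null tax-2(ot25). Neither removes the entire response.

1. Check whether your sensor's promoter depends on the gene. The gcy-8 promoter is much weaker in tax-2 nulls, so keep dim progeny and confirm genotypes by sequencing.
2. Measure resting brightness, lengthen exposures where needed, and give each mutant wild-type controls at matching settings.
3. Record about 10–20 animals per genotype over several days, including mock gas switches.
4. Use your wild-type traces to define each phase, since one peak hides smaller components. For each, calculate (Rf − R0)/R0, where Rf is the ratio during that phase and R0 is the ratio before the relevant switch.

Call a phase absent only if a normal response would exceed your noise. The null tests requirement, and defects shared by both alleles are the most secure.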